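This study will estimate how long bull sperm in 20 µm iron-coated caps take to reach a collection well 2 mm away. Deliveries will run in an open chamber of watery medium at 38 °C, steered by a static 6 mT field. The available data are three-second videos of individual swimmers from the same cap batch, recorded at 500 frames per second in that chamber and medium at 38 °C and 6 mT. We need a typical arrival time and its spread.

Travel times will be calculated directly from the recorded motion. A correction is needed when field-free recordings are used to predict guided swimming, because a static field can raise capped sperm speed about 1.6-fold, probably by restraining head yaw and changing the waveform. Our videos were made at the working field, so they already contain any such gain. No multiplier will be applied.

We will track each cap and smooth its positions over 0.1 seconds. Average path speed will be reported for description. Since guided paths can be helical, timing will use u, the displacement toward the well divided by the duration of the track.

For each swimmer, the predicted time in seconds will be 2,000/u, with u in µm/s. Swimmers making no forward progress will be counted as non-arrivals and reported separately. We will give the median and interquartile range of the remaining times, treating each swimmer as one observation. These predictions assume that the pace in a short clip is sustained over the whole route.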